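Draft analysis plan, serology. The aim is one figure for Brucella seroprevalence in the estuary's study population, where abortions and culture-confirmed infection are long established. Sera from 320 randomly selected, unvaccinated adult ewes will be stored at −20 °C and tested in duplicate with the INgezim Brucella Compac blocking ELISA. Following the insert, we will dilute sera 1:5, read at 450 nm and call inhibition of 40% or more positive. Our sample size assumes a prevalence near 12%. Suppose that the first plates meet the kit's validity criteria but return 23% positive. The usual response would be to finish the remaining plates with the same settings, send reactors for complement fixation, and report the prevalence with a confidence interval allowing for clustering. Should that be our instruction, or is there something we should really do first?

A result of 23% against an expected 12% first raises the question of whether the dilution and cutoff suit these animals. That would matter if the settings had been borrowed from another species, but sheep are among the kit's intended hosts and the plan follows the insert. Vaccine antibodies could inflate the count, but the ewes are unvaccinated. Ordinary storage at −20 °C preserves antibodies, and valid controls with duplicate wells leave little reason to suspect a technical failure.

Cross-reaction with organisms such as Yersinia enterocolitica O:9 is possible in any assay based on smooth lipopolysaccharide, and complement fixation does not fully exclude it. Nothing here points to it, however, whereas abortions and culture-confirmed infection provide a direct explanation for plentiful reactors. The assay's insensitivity to rough Brucella ovis limits the figure to smooth species, but cannot create excess positives.

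That leaves the discrepancy itself. The 12% was a planning assumption, and 23% is credible in adults from an endemic population. The first plates may also represent only a few flocks, so the figure may move as testing continues. If it holds, the 95% margin for 320 animals widens from about 3.6 to 4.6 percentage points before allowing for clustering, a modest loss of precision. Changing the dilution or cutoff in response would replace established settings with ones chosen to fit an expectation, and would bias the very quantity being estimated.

The usual instruction can therefore stand with high confidence, and nothing needs to be done first. Finish the plates with the same settings, send reactors for complement fixation, and report the seroprevalence with a confidence interval allowing for clustering.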